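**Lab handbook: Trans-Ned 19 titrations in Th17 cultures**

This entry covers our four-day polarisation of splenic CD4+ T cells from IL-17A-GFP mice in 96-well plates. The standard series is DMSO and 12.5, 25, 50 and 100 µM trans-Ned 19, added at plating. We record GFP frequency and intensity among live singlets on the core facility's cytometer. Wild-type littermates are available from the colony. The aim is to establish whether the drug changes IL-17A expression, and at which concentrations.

Every concentration gets its own GFP gate. The drug can fluoresce into the GFP channel even with the UV laser off, so a DMSO gate can yield a convincing but false dose response. Steps 1 and 3 matter most.

1. **Plate wild-type cells with DMSO and all four doses.** Match activation, exposure time and washing to the reporter wells, so that both carry comparable amounts of drug.
2. **Leave the UV laser and its channels unused.** The drug is excited at about 350–365 nm. Keep acquisition settings constant, and inspect treated wild-type cells in every remaining detector, because signal may persist.
3. **Gate dose by dose.** Set each cutoff at the wild-type sample's 99.5th percentile and apply it only to reporter cells at that dose. This holds false positives near 0.5% throughout.
4. **Correct intensities.** Subtract the same-dose wild-type median on a linear scale, since the drug brightens positive cells too.
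5. **Cross-check with the DMSO gate.** The fraction of treated wild-type cells crossing it is the false-positive rate, f. Using the reporter fraction observed in that gate, calculate (observed − f)/(1 − f). This should approximate step 3 if true positives exceed the gate. If f rises as much as the reporter fraction, background could account for the effect.
6. **Track division.** Expect partial inhibition around 50 µM and a block around 100 µM, which means cytokine results at these doses are not interchangeable.
7. **Confirm what remains.** Use an IL-17A ELISA and a second antagonist, BZ194, at roughly tenfold higher concentrations. Real induction can coexist with background.

The evidence for this background comes from one laboratory and supplies no correction factor, so we measure it ourselves. A common gate is acceptable only when treated wild-type cells show no shift across the series. Record modest increases from plates without these controls as unresolved, and repeat them.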